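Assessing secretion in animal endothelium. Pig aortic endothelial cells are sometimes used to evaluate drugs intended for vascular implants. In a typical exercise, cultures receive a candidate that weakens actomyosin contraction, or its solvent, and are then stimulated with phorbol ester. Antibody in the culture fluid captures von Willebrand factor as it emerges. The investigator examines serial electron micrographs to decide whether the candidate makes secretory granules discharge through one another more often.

A label that captures cargo also hinders its departure, and giving it to both groups does not cancel its influence. In human endothelium, disabling actin keeps fused granules open for minutes yet leaves cumulative fusion unchanged. Capture antibody by itself adds little. Together they raise it severalfold, probably because cargo stuck in the granule delays clathrin-mediated recovery of its membrane.

The assay therefore requires four conditions, with candidate and solvent each tested in the presence and absence of antibody.

1. Stimulate and fix all four in parallel.
2. Apply antibody and 10 nm gold to the unpermeabilised cells to identify fused granules.
3. Calculate the fraction in clear membrane contact with another granule.
4. Judge the candidate by its difference from solvent in the antibody-free cultures.
5. Subtract this from the corresponding difference with antibody to obtain the interaction.

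An increase confined to antibody-containing cultures indicates obstructed release. The supporting evidence is limited to one cell type and stimulus, so these four conditions also serve to check whether pig cells behave alike.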